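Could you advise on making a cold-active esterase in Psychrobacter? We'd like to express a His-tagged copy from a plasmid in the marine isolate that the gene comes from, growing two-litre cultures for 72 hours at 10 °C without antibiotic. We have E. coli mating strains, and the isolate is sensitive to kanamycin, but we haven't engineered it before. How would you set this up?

People often ask about codon usage first, but you can forget that when a gene is expressed in its source organism.

I'd think harder about asking an unfamiliar cell to maintain an extra piece of DNA. Catalogue descriptions reflect the hosts that someone happened to test, while maintenance depends on each host's own machinery. With a poor match, the DNA enters and goes no further, or dwindles during growth. For you, that would mean no colonies or a falling yield, and you might abandon a perfectly good production strain.

The obvious purchase, pBBR1MCS-2, is one that can fail in this genus. Adding a replication region from a Psychrobacter plasmid can make it usable, so the trouble is probably replication. Experience is divided, and at least one strain carries the plain version well enough for complementation, so check your isolate.

Ask for a native-replicon shuttle with an E. coli origin, a suitable marker and an origin of transfer. One option is pPS-BR, which can be delivered by triparental mating. Failing that, amplify a Psychrobacter plasmid's replication gene with its promoter and origin, and insert it into a mobilizable backbone without disrupting anything. Avoid close relatives of any plasmids your isolate already holds.

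Transfer the vector empty, purify transconjugants and recover intact plasmid. Grow them unselected for 72 hours at 10 °C, and if most colonies remain resistant, clone the esterase into it.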